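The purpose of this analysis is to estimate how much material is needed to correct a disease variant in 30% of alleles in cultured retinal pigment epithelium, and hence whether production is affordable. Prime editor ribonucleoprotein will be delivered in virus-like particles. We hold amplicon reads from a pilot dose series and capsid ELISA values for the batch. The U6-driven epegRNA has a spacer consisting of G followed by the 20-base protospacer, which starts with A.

The production estimate will wait until the spacer has been settled. With a small, transient dose of editor, an appended G can lower editing about three- to fivefold at some targets. Extrapolating from the pilot could therefore make an affordable project look too expensive.

1. We will build two 20-nucleotide spacers, one retaining the initial A and one replacing it with G. Plasmid sequencing will confirm that cloning added no further G.
2. Both will be packaged and concentrated alongside the pilot design, then applied in replicated dose series matched by capsid content.
3. After about three days, efficiency will be calculated as correctly edited, indel-free reads divided by all aligned reads. Designs will be ranked below saturation.
4. We will interpolate the particles per cell needed for 30% correction from the best design's curve, then multiply by the number of cells to be treated. If no curve reaches 30%, we will report that.

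No fixed correction factor will be applied to the pilot, because the spacer effect depends on sequence and is documented at few targets.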